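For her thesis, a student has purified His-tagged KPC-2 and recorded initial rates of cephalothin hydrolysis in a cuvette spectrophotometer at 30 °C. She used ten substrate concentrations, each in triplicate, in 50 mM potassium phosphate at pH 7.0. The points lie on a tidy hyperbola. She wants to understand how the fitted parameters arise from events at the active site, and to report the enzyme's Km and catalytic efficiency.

Begin by counting the forms the enzyme can take. It can be free (E), occupied by substrate (ES), or occupied by buffer (EB), since phosphate competes for the KPC-2 active site.

At steady state, [ES] = [E][S]/Km, and buffer binding gives [EB] = [E][B]/Ki. Therefore:

[E]total = [E](1 + [B]/Ki + [S]/Km)

Substituting into v = kcat[ES] gives:

v = Vmax[S]/(Km(1 + [B]/Ki) + [S])

This is still a hyperbola with the same plateau, so one curve cannot separate Km from the buffer term. With phosphate's Ki near 7 mM, that term is 1 + 50/7, or about eight. Her Km is thus severalfold high and her kcat/Km correspondingly low. Inhibitors face the same competition, which raises their IC50 values.

The equation suggests the remedy. She should make [B]/Ki small by using 10 mM HEPES with 150 mM NaCl at pH 7.0. To determine Ki, she should repeat the curves from 10 to 100 mM buffer and fit them together. The derivation assumes Km itself stays fixed, so she must hold pH constant and equalize ionic strength with NaCl.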